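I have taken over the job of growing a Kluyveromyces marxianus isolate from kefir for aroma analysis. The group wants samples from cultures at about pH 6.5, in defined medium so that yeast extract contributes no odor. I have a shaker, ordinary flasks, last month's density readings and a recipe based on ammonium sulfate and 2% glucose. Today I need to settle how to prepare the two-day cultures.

Ammonium alone will acidify my flasks, while urea alone raises pH and can stall baker's yeast. I will therefore balance them at 2.5 g/L each in ammonium-free base, aiming to cancel most drift without sacrificing growth.

That lets me use just 14.2 mM disodium hydrogen phosphate and 2.9 mM citric acid, adjusting pH before filter-sterilizing. I will resist adding more, since about 35 mM prolongs lag at neutrality.

These buffer amounts are interpolated and the recipe is unverified for my species, so I will first track pH and growth alongside our existing medium.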